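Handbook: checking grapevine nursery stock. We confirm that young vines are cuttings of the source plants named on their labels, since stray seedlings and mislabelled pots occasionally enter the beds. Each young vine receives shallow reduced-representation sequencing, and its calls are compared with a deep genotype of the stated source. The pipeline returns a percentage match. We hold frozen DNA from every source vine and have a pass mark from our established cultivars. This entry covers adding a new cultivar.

Some genotypes, sequenced shallowly, mismatch their own DNA enough to resemble different plants, even when relatives with identical ploidy, depth and kit score well.

1. Prepare one to three fresh libraries from each source vine alongside its cuttings, at their depth. Downsampled reads would miss variation between libraries.
2. Score these against the source's deep genotype, because that shows what identity looks like.
3. Keep the established pass mark only where replicates agree with other cultivars' replicates. Otherwise, calibrate separately.
4. Hold failing batches until then, since vines scoring like their source's replicates show no evidence of foreign alleles.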